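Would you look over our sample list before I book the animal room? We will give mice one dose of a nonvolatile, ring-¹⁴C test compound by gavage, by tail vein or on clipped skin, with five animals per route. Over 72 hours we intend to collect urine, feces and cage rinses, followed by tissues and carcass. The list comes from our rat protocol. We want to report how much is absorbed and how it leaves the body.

Add expired air for all three routes. A list that serves for rats can leave out part of the dose in mice, making recovery and summed absorption too low. With oral or intravenous ring-labelled dithiobisbenzanilide, which is also nonvolatile, B6C3F1/N mice exhale a few percent as CO₂ although rats exhale almost none. For your compound the amount is unknown until measured, so collect it by default.

1. House each mouse alone in a glass metabolism chamber, with a steel mesh guard over any skin dose.
2. Pull the outgoing air through two isopropanol traps for volatile organics, then two 1 N NaOH traps for CO₂, all on wet ice.
3. Collect traps, urine and cage rinses at 4, 8, 12, 24, 48 and 72 hours, and feces daily. Count triplicate trap aliquots by liquid scintillation.
4. Calculate dermal absorption as excreta plus expired label plus tissues. List dose-site skin, unabsorbed dose and total recovery separately.

Book chamber time for all fifteen mice, with four traps on each chamber for the full 72 hours.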